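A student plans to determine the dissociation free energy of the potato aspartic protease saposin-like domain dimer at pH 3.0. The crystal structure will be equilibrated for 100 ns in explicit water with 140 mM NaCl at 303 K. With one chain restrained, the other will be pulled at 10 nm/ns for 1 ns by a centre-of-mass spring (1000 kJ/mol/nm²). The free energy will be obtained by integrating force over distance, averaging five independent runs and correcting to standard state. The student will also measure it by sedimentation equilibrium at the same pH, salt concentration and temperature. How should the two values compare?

Let's put the two energy scales side by side. A dimer with a dissociation constant between 100 µM and 10 nM has a standard dissociation free energy of roughly 25 to 45 kJ/mol. We are pulling at 10 m/s, so for a chain of radius about 1.5 to 2 nm, Stokes drag is roughly 100 to 300 pN, depending on the water model. Over 10 nm, we dissipate roughly 600 to 1,800 kJ/mol in solvent friction alone.

We also break the interface in about 0.1 to 0.2 ns, whereas helices and packed side chains need nanoseconds or much longer to relax. Distortion and an unnatural separation path are therefore likely, adding further irreversible work.

Can our analysis remove that excess? Mean work equals the free energy plus mean dissipation, so averaging retains it. Even Jarzynski averaging would need rare trajectories that five runs will not sample, and the standard-state correction is only of order 10 kJ/mol.

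We should expect the simulated value to greatly exceed the sedimentation value, probably by tenfold or more. For a meaningful comparison, we need converged umbrella sampling from well-relaxed windows, with restraint and standard-state corrections.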